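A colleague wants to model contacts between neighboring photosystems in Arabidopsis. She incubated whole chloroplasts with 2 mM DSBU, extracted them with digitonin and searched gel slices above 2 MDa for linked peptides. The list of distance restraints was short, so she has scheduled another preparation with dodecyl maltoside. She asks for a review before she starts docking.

Extract the next preparation with 1% SDS after cross-linking with about 1 mM DSBU. Solubilize for 20 minutes at room temperature, clear, and run a large-pore gel with 0.1% SDS in the cathode buffer and no Coomassie anywhere. Her missing restraints probably stayed in the pellet, because digitonin extracts cross-linked chloroplasts poorly. Dodecyl maltoside would mainly release material below her target range. SDS recovers more large assemblies while the covalent links keep them connected. Better recovery does not establish native structure, so she should base the docking on identified cross-links and treat gel masses as apparent.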